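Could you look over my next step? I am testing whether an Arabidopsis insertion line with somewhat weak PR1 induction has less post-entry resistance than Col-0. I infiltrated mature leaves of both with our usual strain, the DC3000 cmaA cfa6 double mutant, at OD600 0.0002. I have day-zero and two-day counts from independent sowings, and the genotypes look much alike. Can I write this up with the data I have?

Most people would simply compare log populations between the genotypes, and here that is right. I would hesitate if you had used only wild-type DC3000. Its coronatine can even out growth between young and mature leaves, probably by restraining salicylic acid defenses, and it could plausibly do the same between your lines. However, cmaA and cfa6 are needed to make coronatine, so your bacteria produce none. You need no extra strain to rule that out.

Start by making sure the genotypes received comparable doses. Then analyze two-day log₁₀ CFU/cm² by genotype, blocking by sowing. Give the insertion line's mean minus the Col-0 mean, together with its confidence interval. If that interval includes zero and excludes any difference you would consider meaningful, write that the lines restrict this strain similarly. If it is too broad to tell, add sowings.

Evidence on masking is itself inconsistent between labs, so do not presume that a hidden difference exists. See whether your sowings agree, and report what they show.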